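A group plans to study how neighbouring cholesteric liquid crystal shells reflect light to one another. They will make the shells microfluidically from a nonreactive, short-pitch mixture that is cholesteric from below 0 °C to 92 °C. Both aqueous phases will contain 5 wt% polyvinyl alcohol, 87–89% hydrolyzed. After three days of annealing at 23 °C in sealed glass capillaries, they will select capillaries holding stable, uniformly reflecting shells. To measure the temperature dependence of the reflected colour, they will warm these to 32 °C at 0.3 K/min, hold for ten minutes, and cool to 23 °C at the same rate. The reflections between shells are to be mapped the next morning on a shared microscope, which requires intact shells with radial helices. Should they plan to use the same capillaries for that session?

Reusing the capillaries is sensible provided the warming leaves no lasting change in the shells. The most serious change would be loss of the alignment gained during three days of annealing. Polyvinyl alcohol holds the molecules tangential to both interfaces, which makes the helices radial. Close to the clearing point that anchoring can change, and passing through the transition would erase the texture. Here, however, the maximum of 32 °C is 60 K below clearing, and the whole cycle lies well inside the cholesteric range. The mixture is also nonreactive, so no polymerization can lock in a warm state.

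The aqueous phases have their own temperature dependence. Partially hydrolyzed polyvinyl alcohol becomes less soluble on heating, but an 87–89% grade at 5 wt% ordinarily remains dissolved well above 32 °C, so the shells should keep their stabilizer. Equal concentrations inside and outside leave little osmotic drive for water to cross them, and sealing prevents evaporation. Nine degrees of warming expands the liquids by less than one percent and should dissolve very little additional liquid crystal in water that has already bathed it for three days.

Could the colour change itself leave a trace? A changing pitch requires some rearrangement, and defects may move. Yet the molecules are free to rotate within these fluid interfaces, so the helix can adjust without being pinned as it would be between rubbed plates. Each ramp takes thirty minutes, and the shells then have the night to relax at their annealing temperature. Lower viscosity could slightly hasten the drift of the inner droplet, but seventy minutes of mild warmth is a small additional demand on shells selected for stability.

An occasional shell may break, as it might in any overnight wait, but nothing here predicts systematic damage, and rupture or lost alignment would be evident under the microscope. A separate set would cost extra preparation and break the link between each shell's measured colour and its reflections. The group can confidently plan on using the same capillaries.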